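Anyone studying cultured heart cells might assume that faster electrical pacing simply gives firmer control. But preparations with the longest beats cannot keep up and drop out, while the stimulus probably overrides natural differences in starting voltage. Real genetic differences can disappear.

Brain imagers may likewise expect more calcium indicator to give only more signal. In the mouse dentate gyrus, heavy expression of a slow indicator raises neuronal excitability and can cause seizures. In each case, turning up the measuring tool changes the living subject.

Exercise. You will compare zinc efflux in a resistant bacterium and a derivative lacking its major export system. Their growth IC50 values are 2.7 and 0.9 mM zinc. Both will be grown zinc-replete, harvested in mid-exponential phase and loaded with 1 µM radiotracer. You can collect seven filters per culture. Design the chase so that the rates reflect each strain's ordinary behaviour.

Solution. Chase concentration is the setting that corresponds to pacing rate or indicator expression. Raising it delivers more zinc, and the derivative will reach its limit first. Surplus metal may inhibit it or dilute the tracer awaiting export. Its rate would then read low, probably widening the gap between strains, whereas pacing narrows differences.

Choose the chase as you would any dose, against tolerance. Limited evidence indicates that a sensitive strain can show about 40% less tracer efflux at its IC50 than at a tenth of it. Start both strains at 90 µM, and add trials at 30 and 270 µM. Measure total cellular zinc by ICP-MS before and after every chase, because counts miss unlabeled metal. Where content surges and label loss slows, record overload, and compare the strains at a lower dose.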